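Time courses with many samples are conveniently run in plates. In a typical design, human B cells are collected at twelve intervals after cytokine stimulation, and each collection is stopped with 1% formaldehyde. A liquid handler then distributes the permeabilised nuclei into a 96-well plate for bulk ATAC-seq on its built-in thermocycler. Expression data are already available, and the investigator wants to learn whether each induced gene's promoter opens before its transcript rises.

Program the tagmentation step for 30 minutes at 55 °C, without shaking. Afterwards, reverse the crosslinks with SDS and proteinase K at 65 °C for 15 hours, and purify the DNA.

A script inherited from native samples will specify 37 °C, because extra heat lowers their transcription start site (TSS) enrichment. Fixation inverts this relationship. Crosslinked nuclei give about 1.5 times as much enrichment at 55 °C, so the inherited setting leaves promoters less distinct from background.

The hotter reaction covers enhancers slightly less well and yields more mitochondrial DNA. Set the minimum depth per well to the required nuclear reads divided by one minus the mitochondrial fraction. CTCF sites may also benefit, although that is uncertain.

Because the evidence covers little biological variety, begin with spare wells at each temperature. Compare TSS enrichment, mitochondrial fraction and the fraction of nuclear reads in a pooled peak set. Then run every plate at the chosen setting, since a temperature change shifts apparent motif accessibility and could be mistaken for a response to stimulation.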